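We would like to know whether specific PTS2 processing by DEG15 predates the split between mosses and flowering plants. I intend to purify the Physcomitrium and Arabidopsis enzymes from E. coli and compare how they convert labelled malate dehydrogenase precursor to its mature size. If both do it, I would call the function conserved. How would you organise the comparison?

Shared cleavage would not establish conservation, since even an unrelated protease is reported to cut that precursor correctly. Add thiolase and citrate synthase precursors, with buffer and inactive-enzyme controls throughout. The bacterial Arabidopsis product reportedly processes neither, and the moss enzyme needs its own test. Before interpreting any failure, confirm that non-denatured wild-type Arabidopsis cotyledon extract processes that substrate while deg15 extract does not. Unless both enzymes mature all three, base your comparison on expressing each, with its PTS1 intact, in the Arabidopsis knockout and blotting for malate dehydrogenase and thiolase.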